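One sulfur atom, 32 mass units, separates the expected disulfide from the ring I've been reading about. Hot thiolate, meant to strip methyls from two sulfurs on linked benzene rings, can expel a sulfur and close a new ring, possibly because that ring is aromatic. Its NMR spectrum has just the expected symmetry. My note: forcing conditions can deliver a convincing wrong product.

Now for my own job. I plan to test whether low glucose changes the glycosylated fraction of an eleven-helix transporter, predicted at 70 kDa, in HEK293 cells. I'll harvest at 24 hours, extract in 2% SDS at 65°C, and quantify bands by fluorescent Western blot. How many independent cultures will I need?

I too am trusting a hot step to do only one thing. Susceptible molecules can take another route, and the original then reads low while its relative reads high. My extraction is the thiolate treatment, and my unintended ring would be an aggregate.

Multipass proteins can end up mostly aggregated after direct SDS extraction at 65°C. The band can be crisp and only about a quarter above the monomer, just over the predicted mass, exactly where I'd look for a glycoform. Separately, their helices bind SDS oddly, so the glycosylated monomer can run below prediction. I'd call that one unglycosylated, and every replicate would repeat my mistake.

So the replicate count waits for a pilot. I'll split one harvest, treating half as planned. From the rest I'll pellet membranes, extract overnight at 4°C in 1% dodecyl maltoside, clarify, and leave in reducing sample buffer overnight, unheated. Upper bands that gain at the lower ones' expense in the hot lane are probably aggregates. Then I'll identify glycoforms in the gentle extract with PNGase F and a mock digest, and calculate replicates from their variation between cultures.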